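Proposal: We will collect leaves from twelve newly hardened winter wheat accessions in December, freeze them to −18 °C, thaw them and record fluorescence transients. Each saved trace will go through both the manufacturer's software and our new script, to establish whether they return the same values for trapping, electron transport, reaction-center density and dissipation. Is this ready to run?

Review: Tissue is being taken at one early stage, and living samples retain the effects of their recent surroundings. Mouse melanoma cells that have been crowded, for instance, form poorer tumours despite high viability. In wheat, leaves picked before prolonged frost predict survival less well than late-winter leaves. A hardiness ranking would therefore call for February sampling, and a check that the other indicators correlate negatively with dissipation.

To mislead us, however, leaf history must affect the comparison being made. Here both programs receive the very same trace. December may well change its numbers, but it changes them for both, and any disagreement must come from the processing. Collect in December as proposed, and compare the outputs trace by trace.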